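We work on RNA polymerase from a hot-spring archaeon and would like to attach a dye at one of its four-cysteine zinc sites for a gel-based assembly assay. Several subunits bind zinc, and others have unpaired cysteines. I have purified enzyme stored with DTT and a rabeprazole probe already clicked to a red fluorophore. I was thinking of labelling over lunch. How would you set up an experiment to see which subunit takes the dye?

Label for minutes, with N-ethylmaleimide (NEM) already in the tube. Your dye will be held by a disulfide, and over lunch the unpaired cysteines could detach it or acquire it themselves. Adding NEM at the end would merely preserve that scrambled pattern. Added early, it blocks those thiols while largely sparing the zinc ligands, which can still pick up the probe.

First remove the DTT by exchanging into 50 mM Tris, 150 mM NaCl, pH 7.5, and adjust the enzyme to 0.2 mg/mL. Incubate 10 µL with an equal volume of freshly made 40 mM NEM for 10 minutes at room temperature. Pipette in 10 µL of 3 µM probe, allow 2.5 minutes, and go straight into non-reducing sample buffer. A parallel reaction with the non-activatable thioether probe should stay blank.

There is little evidence on how well this carries over between proteins, so run 0, 1, 10 and 50 mM NEM and use the least that gives distinct, selective bands. NEM can ruin some zinc sites, so do not read brightness as occupancy, and check that treated enzyme still assembles.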